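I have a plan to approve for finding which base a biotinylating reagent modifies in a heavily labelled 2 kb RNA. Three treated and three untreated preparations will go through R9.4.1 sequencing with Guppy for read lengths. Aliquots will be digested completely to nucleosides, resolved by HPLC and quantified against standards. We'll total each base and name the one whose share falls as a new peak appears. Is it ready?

This pools a signal into four classes and blames the class that moves most. That can go wrong when a detector senses neighbours together, probably because one altered unit spoils the reading of a fragile one beside it. In Guppy's R9.4.1 calls, modified C can raise mismatches mostly at U, and identifying the base takes a ranking of positions normalised to controls.

But that requires neighbours still joined at the moment of measurement. Our totals come from free nucleosides, separated on a column, and the pore supplies only lengths. Converting cytidine to an adduct takes material from the cytidine peak, and can't take any from a uridine that once sat beside it. The depleted base is therefore the one that reacted. I'll approve the plan as written and compare the four shares between treated and untreated digests.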